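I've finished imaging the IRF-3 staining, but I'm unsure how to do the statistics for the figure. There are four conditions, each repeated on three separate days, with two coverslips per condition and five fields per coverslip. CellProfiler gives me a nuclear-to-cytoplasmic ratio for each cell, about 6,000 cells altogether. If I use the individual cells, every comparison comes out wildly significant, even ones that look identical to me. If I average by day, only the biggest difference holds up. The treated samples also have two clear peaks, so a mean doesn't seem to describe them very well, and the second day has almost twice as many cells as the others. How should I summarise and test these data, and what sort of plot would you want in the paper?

I'd report the percentage of cells with nuclear IRF-3 and use the day as your replicate, so n is 3. Two peaks suggest an on/off response, and testing individual cells exaggerates significance because they aren't independent.

1. Set one threshold rule before comparing conditions, such as the trough between the peaks or the 99th percentile of each day's untreated cells. Check it against some images.
2. Pool the fields to get a percentage per coverslip, then average the two coverslips. This gives twelve values and stops day two from counting extra.
3. Run an ANOVA with condition as the factor and day as a block (repeated measures in Prism), followed by a few planned comparisons with Holm correction. Logit-transform if percentages approach the extremes, adding a small offset for zeros. A binomial mixed model with day and coverslip effects also works, but won't replace more repeats.
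4. Report differences with 95% confidence intervals, and check that shifting the threshold doesn't change the conclusion.

For the figure, plot the three daily percentages per condition, coloured and connected by day, with the mean. Beside it, show single-cell violins with the threshold marked and representative images.

If only the biggest difference holds up, the others are unresolved. Should one matter to your argument, use these data to plan a fixed number of further days.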